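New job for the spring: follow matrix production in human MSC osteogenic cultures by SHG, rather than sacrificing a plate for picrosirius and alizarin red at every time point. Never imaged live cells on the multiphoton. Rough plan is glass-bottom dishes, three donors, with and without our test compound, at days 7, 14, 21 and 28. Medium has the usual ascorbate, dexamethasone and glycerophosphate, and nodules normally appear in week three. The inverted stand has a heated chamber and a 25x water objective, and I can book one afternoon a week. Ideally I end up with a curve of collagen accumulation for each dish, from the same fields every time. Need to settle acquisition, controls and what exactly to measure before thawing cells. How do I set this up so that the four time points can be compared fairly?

I'll fix the acquisition settings, normalize to a reference each week and measure integrated SHG through the whole cell layer. SHG reports fibrillar collagen, so mineral still needs alizarin red.

1. Pilot on a mature culture, leaving headroom so day 28 won't saturate. Start at 880 nm with a 440 nm filter, 10 to 20 mW at the sample, circular polarization, 0.5 µm pixels and 2 µm steps.
2. Plate three dishes per donor and condition, making 18. Use gridded No. 1.5 glass coated with fibronectin, avoiding collagen coatings. Add spares, since mature layers often peel.
3. Each session, warm the chamber for an hour, supply CO2 or HEPES, and record power, background and a mounted tendon reference. Keep the correction collar fixed and lids on.
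4. Preselect four grid positions per dish, before nodules can bias me. At ten minutes per dish, I need three hours, alternating treatments.
5. Sum background-subtracted signal from the glass to the top, and record matrix thickness. Flag mineralized fields, where scattering can fake a plateau.
6. Include vehicle controls, a dish without ascorbate and unimaged sister dishes to check for photodamage. At day 28, count nuclei and validate against picrosirius.

I'll plot each dish but compare treatments within donors, so n is three. If the pilot layers peel, I'll switch to polymer coverslip dishes.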